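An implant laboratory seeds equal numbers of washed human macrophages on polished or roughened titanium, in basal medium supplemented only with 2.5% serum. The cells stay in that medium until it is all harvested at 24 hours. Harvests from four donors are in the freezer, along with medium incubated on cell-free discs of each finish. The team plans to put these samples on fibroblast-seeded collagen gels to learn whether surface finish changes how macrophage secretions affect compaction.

Begin with what ends up in a harvest. It contains the starting medium, anything the experimenter added, and whatever the cells have released since the last medium change, less what has decayed or been consumed.

Trouble arises when macrophages are polarised with soluble agents such as LPS and IFN-γ. These affect compaction themselves, so people replace the medium after a day and thereby discard the early inflammatory cytokines too. In that case, the early secretions need to be measured and rebuilt without the agents.

Here, the cells stayed in one medium from seeding to harvest. No early secretions were poured away, and the stimulus was a surface that remained in the dish. The harvest therefore represents the first day's secretions, and the team should use it directly as planned.

1. Thaw the samples, centrifuge away debris, and handle them all identically.
2. Cast gels with equal collagen concentrations and fibroblast numbers. Let them polymerise, release them, and photograph their initial areas.
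3. Give replicate gels each donor's polished or roughened harvest, the corresponding cell-free medium, or plain medium. Keep volume, dilution and serum equal, since extra serum increases compaction.
4. Photograph the gels at 24, 48 and 72 hours.
5. The fraction of area remaining is area divided by initial area, so calculate percentage compaction as C = 100 × (1 − area/initial area).
6. A disc might alter medium even without cells, so estimate the macrophage contribution for each finish as E = C(harvest) − C(cell-free medium).
7. Average the replicate gels and calculate E(roughened) − E(polished) for each donor at each time. Report the mean difference and its confidence interval, treating donors as the independent units.

A positive difference means that medium from macrophages on roughened titanium favours more compaction. The conclusion covers transferred medium only, because the two cell types never signal back and forth.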